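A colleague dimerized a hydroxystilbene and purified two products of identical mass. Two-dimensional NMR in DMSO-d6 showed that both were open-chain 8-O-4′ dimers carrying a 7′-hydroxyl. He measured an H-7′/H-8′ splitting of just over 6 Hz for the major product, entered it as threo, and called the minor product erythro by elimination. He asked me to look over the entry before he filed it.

Most chemists would start as he did, with the neolignan rule of 7–9 Hz for threo and 3–4 Hz for erythro. Had he measured the minor product, however, he would probably have found the same splitting. DMSO leaves essentially no difference between such stilbene dimers, so his labels could just as well be backwards. Adding ROE correlations would not decide the matter.

I recommended that he withdraw the argument and overlay carbon spectra taken under identical conditions. Once HSQC and HMBC have located C-7′ and C-8′, the product with both resonances downfield is provisionally threo. The margin is usually only 0.5–1 ppm, which is why literature values from another solvent are no substitute for his own pair.

He should then redissolve both products in acetone-d6 and measure the H-8′ doublets. The threo candidate ought to be near 7.0 Hz and its partner near 5.8 Hz. Because this approach rests on limited NMR precedent without crystal structures, any conflict between the two criteria means filing the assignment as tentative.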